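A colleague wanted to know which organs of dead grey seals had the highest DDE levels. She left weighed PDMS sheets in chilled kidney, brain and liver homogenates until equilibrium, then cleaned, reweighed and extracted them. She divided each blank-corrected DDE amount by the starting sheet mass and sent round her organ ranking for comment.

Divide each result by 1 + Kf before ranking, where f is that particular sheet's weight gain over its starting mass and K is DDE's lipid/PDMS partition coefficient, with 23 as a fallback. Her extracts include DDE carried in by absorbed fat, and organs can differ at least twofold in how much fat they give up. A blanket adjustment misses this, while scaling by lipid content can point the wrong way: brain is fattier than kidney yet tends to add half the weight. That pattern is thinly documented, so her own weighings should decide. Close rankings are the ones most likely to change.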